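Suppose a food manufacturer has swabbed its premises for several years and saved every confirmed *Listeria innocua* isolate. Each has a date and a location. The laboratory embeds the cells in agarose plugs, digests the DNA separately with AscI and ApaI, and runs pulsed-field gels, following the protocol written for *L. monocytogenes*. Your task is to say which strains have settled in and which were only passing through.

You may be tempted to accept only isolates with two good profiles. In this species, however, ApaI failure can run through an entire clone, and that clone may be the oldest and most abundant resident. Your quality filter could discard most of the collection and make years of residence invisible.

Begin instead with every acceptable AscI pattern. Cluster with Dice similarity, UPGMA and 1.5% position tolerance, and group indistinguishable patterns. Retry a failed ApaI digest once, using a fresh plug and a control that ApaI is known to cut. Your XbaI size standard cannot do that job. If the control cuts and the plug digests with AscI, a second failure becomes part of the pulsotype: "ApaI non-typeable".

Now apply a preset threshold, such as recurrence over six months within one plant. Mark single-enzyme calls, check representatives by sequencing, and allow for reintroduction.

We have little evidence on how widespread these clones are, so tabulate your failures. Those tracking an AscI type across runs point to the strain, while those tracking a run point to technique.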